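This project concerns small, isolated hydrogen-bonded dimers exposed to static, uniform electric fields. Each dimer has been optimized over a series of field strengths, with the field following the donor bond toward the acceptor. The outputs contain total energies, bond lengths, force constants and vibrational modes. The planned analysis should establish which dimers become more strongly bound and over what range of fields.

Every monomer will be optimized in the same field as its dimer, with its dipole aligned. This prevents the field's stabilization of separate molecules from being recorded as binding.

The primary outcome will be D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F), calculated from CCSD(T) energies at the extrapolated basis set limit. Higher values indicate stronger binding, net of monomer deformation and reorientation. Each series will retain one conformer, with automatic reorientation disabled. Contact lengths and force constants will be descriptive only, since length can stay flat during strengthening and curvature does not establish well depth.

The secondary outcome will be the donor stretching shift, Δν = ν(F) − ν(0), assigned from displacements and accompanied by monomer controls. We will plot it against D, anticipating qualitative agreement above about 0.5 V/Å. Close to that value, a red shift may occur with flat or slightly falling D, and we will not classify this as strengthening.

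Because that threshold has only limited support, we will locate each onset separately and confine our conclusions to isolated dimers.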